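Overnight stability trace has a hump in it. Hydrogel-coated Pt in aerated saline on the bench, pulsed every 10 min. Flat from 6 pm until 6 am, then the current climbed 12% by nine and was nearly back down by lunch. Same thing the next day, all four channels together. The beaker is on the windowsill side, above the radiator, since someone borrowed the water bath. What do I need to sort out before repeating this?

Sort out the temperature. A hump on all four channels at the same time each morning fits the radiator coming on at six. These electrodes typically gain a few percent per degree, so 3 to 5 °C of warming would be enough. Morning sun could be adding to it.

Before repeating:

- Move the beaker away from the window, radiator and vents. Reclaim the bath if you can, and set it a few degrees above the warmest room temperature, or to 37 °C if that's your working condition.
- Failing that, stand the beaker in a few litres of room-temperature water inside a polystyrene box, which smooths the swings and blocks sunlight.
- Log temperature beside the electrodes, so you can compare it with the current.
- Cover the beaker loosely and humidify any bubbled air to limit evaporation. Allow about an hour to equilibrate before calibrating.

Run through to the following lunchtime so you cover the suspect period. If the hump disappears, you're done. If a smaller one tracks the temperature log, improve the insulation or correct it using a measured temperature coefficient. Should it survive at constant temperature, look for something else on a timer, particularly a shared air supply changing the bubbling rate.

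Twelve flat hours overnight suggest the electrodes themselves are stable.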